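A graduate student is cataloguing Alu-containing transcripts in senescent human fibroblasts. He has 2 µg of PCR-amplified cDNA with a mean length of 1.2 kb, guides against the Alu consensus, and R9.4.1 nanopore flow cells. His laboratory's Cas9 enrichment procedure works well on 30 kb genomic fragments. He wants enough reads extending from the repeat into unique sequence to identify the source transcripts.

**1. Will the laboratory's procedure transfer unchanged to his sample?**

It will probably perform poorly, because short molecules bring many more ends. Using picomoles of ends ≈ 3 × micrograms ÷ mean length in kilobases, he has 5 pmol, or 25 times the genomic burden. Dephosphorylation leaves a 3′ hydroxyl on each. After dA-tailing, these are thought to attach to the adapter without joining its motor-bearing strand. The adapters then travel through the washes and sit in pores without feeding in DNA. He could find most available pores showing adapter and fewer than a tenth sequencing.

**2. How should he prepare the library?**

The decisive change is to seal those hydroxyls with a chain terminator before Cas9 creates fresh ends. He should treat the 2 µg with 20 U terminal transferase in 50 µL of its buffer, with 0.1 mM ddGTP and 0.25 mM CoCl₂ (37 °C, two hours). Heat inactivation (75 °C, 20 minutes) and bead purification follow.

Next he uses heat-labile phosphatase (37 °C, 30 minutes), inactivates it (80 °C, five minutes), and cuts with 10 pmol of guide-loaded Cas9 (37 °C, 15 minutes).

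To uncover the end that Cas9 keeps hold of, he adds thermolabile protease (56 °C, 10 minutes) and inactivates it (70 °C, 15 minutes), adjusting for the product used. This step is worth about fourfold in yield. Finally, he dA-tails, ligates adapters, and cleans up using 0.4× beads and Short Fragment Buffer.

**3. How can he tell whether it worked?**

The approach has had little independent testing, so his own checks matter. Adapter should be nearly absent from pores in the opening 30 minutes. If it persists, he should suspect the blocking reaction, whereas vacant pores suggest too little adapted target. Reads should begin at guide sites and extend both ways. He can also spike in foreign DNA bearing a target site and count how often its reads are joined to sample cDNA, which should be rare.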